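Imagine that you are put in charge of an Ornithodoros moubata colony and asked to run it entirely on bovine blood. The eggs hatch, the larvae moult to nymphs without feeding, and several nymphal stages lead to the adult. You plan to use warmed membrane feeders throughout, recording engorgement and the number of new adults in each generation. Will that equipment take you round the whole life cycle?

To answer that, go through the cycle and ask who actually needs a meal. A plan that relies entirely on membranes runs into trouble when larvae must have blood to develop but take it poorly through the film. That is the bench experience with a relative, *Ornithodoros tholozani*. For that tick, you would normally immerse the larvae in blood overnight, after which they can moult, and bring in the membranes once you had nymphs.

Now look again at the life cycle I gave you. What happens between hatching and the first nymphal stage? The larva moults without eating. It gets there on reserves from the egg, so the first animal that ever needs your feeder is already a nymph. Putting these larvae in blood would add handling to supply a meal they don't require.

So yes, your equipment covers every feeding stage. Leave the larvae in the incubator to moult, feed the nymphs and adults through membranes, and keep your engorgement and adult counts just as you planned.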